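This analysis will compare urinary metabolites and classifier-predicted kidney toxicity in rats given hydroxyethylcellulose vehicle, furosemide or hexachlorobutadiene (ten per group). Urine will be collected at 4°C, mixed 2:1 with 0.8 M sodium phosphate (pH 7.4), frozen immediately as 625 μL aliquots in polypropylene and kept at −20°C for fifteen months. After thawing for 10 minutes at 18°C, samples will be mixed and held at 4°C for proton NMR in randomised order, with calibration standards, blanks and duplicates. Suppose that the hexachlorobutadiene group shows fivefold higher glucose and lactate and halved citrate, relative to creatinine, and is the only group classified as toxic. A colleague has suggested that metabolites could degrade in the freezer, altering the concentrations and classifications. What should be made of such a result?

The result should be read as evidence of hexachlorobutadiene kidney toxicity, with no such signature detected for furosemide or vehicle. Raised glucose and lactate with reduced citrate fit injury to the proximal tubule, this compound's known target.

For storage to create that pattern, it would have to alter metabolites severalfold and differently between groups. The main route to such changes in urine is bacterial metabolism, which cold collection limits and freezing at −20°C stops. These metabolites and creatinine are reasonably stable when frozen, and all groups share the same buffer, storage time and brief thaw. Any modest drift over fifteen months is very unlikely to explain either the differences or the classification.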